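Dear colleague,

What happens when a control takes part in the experiment? In a pull-down, a bait protein on beads captures a partner, and we divide captured partner by recovered bait. With stringent washes, though, binding can help the bait stay on. Good binders get the bigger denominator, so defective mutants look better than they are.

Or consider a mouse with one obstructed kidney. Mitochondria on the other side can deteriorate as well, possibly through circulating signals, and subtracting one side from the other erases the shared damage. Each correction removes part of what was being sought. Now to your plan.

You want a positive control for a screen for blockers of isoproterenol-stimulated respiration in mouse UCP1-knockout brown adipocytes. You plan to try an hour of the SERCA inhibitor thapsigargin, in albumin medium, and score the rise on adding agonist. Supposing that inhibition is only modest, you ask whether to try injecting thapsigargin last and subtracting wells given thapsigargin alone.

Both versions subtract something that the treatment can alter. Your pre-agonist reading responds to the thing under test, as recovered bait does, and your inhibitor-only wells are exposed, like the second kidney. Subtracting them assumes that drug and agonist effects add together. Those other errors hide an effect, but yours would manufacture one, because thapsigargin can increase resting respiration in these cells without changing the stimulated peak. Even your modest inhibition could be false, and the screen would be benchmarked against it.

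Instead, record oxygen consumption before any drug, during an hour with 5 μM thapsigargin or vehicle, and after 100 nM isoproterenol. Alongside, try inhibiting the lipases ATGL and HSL together, which removes most of the response in these cells. Accept a positive control only if, without toxicity, it reduces the peak as measured from the pre-drug baseline.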